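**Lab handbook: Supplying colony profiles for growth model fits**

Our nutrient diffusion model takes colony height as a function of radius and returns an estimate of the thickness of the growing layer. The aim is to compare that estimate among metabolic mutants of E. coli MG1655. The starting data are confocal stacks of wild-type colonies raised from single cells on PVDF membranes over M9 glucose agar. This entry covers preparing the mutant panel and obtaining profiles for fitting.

The model assumes axial symmetry. Motile cells can move on a membrane even when the agar beneath is hard, and they form irregular colonies. Radial averaging still gives a smooth curve, so the fit can mistake movement for a difference in growth.

1. **Delete *fliC* before building the panel.** This step matters most, because cells without flagellin form reproducible, symmetric colonies. Derive all mutants from this parent and use it as the reference. Keep *flu* and *fimA*, whose removal is unnecessary and might alter shape.
2. **Add a constitutive chromosomal fluorescent marker to the parent.** All derivatives then carry the same label.
3. **Standardize the cultures.** Grow for five hours in LB, dilute about 1:5,000 into M9 with 0.5% glucose, and shake at 37°C for 16–22 hours. Back-dilute to hold OD600 below 0.6 so that founders are actively growing.
4. **Filter onto sterile 0.45 µm PVDF.** Confirm microscopically that cells are single and far apart, since merged colonies distort profiles.
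5. **Transfer immediately, cells upward.** Use 8 mL of M9 glucose with 1.5% agar per 35 mm dish to keep the nutrient supply constant. Incubate at 37°C.
6. **Check symmetry at 24 hours.** Image the wild type alongside ΔfliC. Average radially only if outlines are circular and profiles agree across directions, then overlay independent replicates. Support for the deletion is visual and limited to one set of conditions, so repeat this check whenever yours change.
7. **Fit outer surfaces at matched ages.** Growth turns linear at around 24–32 hours, and fluorescent volume misses the anoxic interior. Inspect local slopes too, since mutants may differ only in curvature.

The fitted values describe colonies without flagella. Do not use this background to model motility or native architecture that relies on flagella as a matrix component.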